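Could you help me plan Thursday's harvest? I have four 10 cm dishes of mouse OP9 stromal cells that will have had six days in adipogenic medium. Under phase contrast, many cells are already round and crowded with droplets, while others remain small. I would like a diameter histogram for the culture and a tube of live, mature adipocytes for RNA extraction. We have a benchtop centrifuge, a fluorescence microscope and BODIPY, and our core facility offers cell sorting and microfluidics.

Plan on finding your adipocytes in the pellet. Six-day OP9 cultures may form no floating layer, even on standing. Expect the pellet to contain every stage, about 7–40 µm, with many cells above 35 µm. Skimming the top and discarding the rest would lose them. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and nobody knows why cultures differ.

1. Detach the cells, mix well and reserve an unspun aliquot.
2. Spin the remainder gently, saving both pellet and supernatant. Examine these and the surface with BODIPY and a nuclear stain, so that loose oil is not counted as cells.
3. Build your histogram from the unspun aliquot, then compare the pellet's counts and diameters with it, allowing for volume. Concentrate on cells above 30 µm. If some are missing, search the upper fractions and look for free lipid, a sign of rupture. The evidence for pelleting is qualitative, so this is how you establish your own recovery.
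4. Score maturity from diameter and droplet morphology together. Roughly 20–60% of small cells can also stain for lipid.
5. If a floating layer does appear, collect and wash it. Otherwise, separate gently by size. A conventional sorter can cost you about half the large cells at 10 psi and nearly everything above 30 µm at 20 psi. Ask the core about deterministic lateral displacement, in which micropillars steer large cells sideways, with losses under a tenth.
6. Start with 42 µm gaps and a one-fifteenth row shift for a cutoff near 19 µm, and calibrate with your cells. Stir and filter the input. The output will be about fortyfold more dilute, so concentrate it with a gentle spin and confirm where the cells are before removing the liquid and extracting RNA.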